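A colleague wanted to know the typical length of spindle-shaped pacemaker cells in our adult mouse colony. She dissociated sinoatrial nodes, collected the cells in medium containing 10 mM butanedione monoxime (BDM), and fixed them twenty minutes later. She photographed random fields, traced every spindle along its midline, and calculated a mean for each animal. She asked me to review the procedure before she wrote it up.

Her procedure is sound. BDM becomes a concern in longer cultures: by 40 hours, cells shorten and round up as they do without it, although a few still look fresh. Such cultures call for 20 µM (S)-nitro-blebbistatin, which preserves length and spindle fraction. Results differ between laboratories, so anyone culturing should check whole fields at 0 and 40 hours. Her cells, however, were fixed after twenty minutes and never cultured. She should average the animal means and report the result, with its spread, as the length of freshly isolated spindles.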